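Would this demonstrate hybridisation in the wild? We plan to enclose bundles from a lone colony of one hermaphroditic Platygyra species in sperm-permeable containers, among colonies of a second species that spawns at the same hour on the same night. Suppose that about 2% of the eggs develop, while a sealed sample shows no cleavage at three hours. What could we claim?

Best answer: Mismatched spawning would be the standard objection, but your species release together.

The weak link is attributing all of a small signal to the interesting explanation. Ordinary contributors count towards it too, and a filter that misses them leaves a convincing residue. In genome assembly, host repeats that escape removal can similarly be announced as bacterial plasmids.

Your false discovery would be selfed larvae labelled as hybrids. Selfing can supply that entire 2% even when the sealed sample is negative. It can also be delayed beyond three hours, probably because ageing gametes discriminate less well.

Claim only that hybrid fertilisation lies between zero and 2% until you have offspring genotypes. Read the control again at six hours, isolate embryos by the four-cell stage, and rear them for about 36 hours. Compare larvae, mother and surrounding colonies at several hundred SNPs, permitting self-paternity. Call a larva hybrid only if it carries non-maternal alleles assignable to the second species.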